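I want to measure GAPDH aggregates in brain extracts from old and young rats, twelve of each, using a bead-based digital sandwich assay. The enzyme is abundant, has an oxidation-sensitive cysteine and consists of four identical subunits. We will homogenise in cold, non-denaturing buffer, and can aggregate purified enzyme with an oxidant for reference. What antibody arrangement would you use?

Best answer: You are looking for abnormal clusters of something that is a small cluster to begin with. The standard trick of capturing and detecting with one clone rejects single chains, but has no way to tell why several chains are together.

Gentle extraction should preserve plenty of working GAPDH tetramers. If they bind that clone twice, young brains will give a large signal, and an increase with age could vanish into it.

I can only suspect this for GAPDH. The precedent is p53 in plasma, where native oligomers are the probable reason that a same-antibody pair reads high in controls. There, switching the detector to PAb240, which sees unfolded protein, greatly improves discrimination, even though recombinant aggregates favour the original pair.

So look for a detector against a segment that is inaccessible until GAPDH unfolds, and combine it with a capture antibody that binds regardless of folding. Test it beside the single-clone arrangement on identically prepared extracts from all your rats. Let the oxidised enzyme confirm that the reagents work, but base your choice on which pair keeps young extracts near the blank and resolves old ones above them.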